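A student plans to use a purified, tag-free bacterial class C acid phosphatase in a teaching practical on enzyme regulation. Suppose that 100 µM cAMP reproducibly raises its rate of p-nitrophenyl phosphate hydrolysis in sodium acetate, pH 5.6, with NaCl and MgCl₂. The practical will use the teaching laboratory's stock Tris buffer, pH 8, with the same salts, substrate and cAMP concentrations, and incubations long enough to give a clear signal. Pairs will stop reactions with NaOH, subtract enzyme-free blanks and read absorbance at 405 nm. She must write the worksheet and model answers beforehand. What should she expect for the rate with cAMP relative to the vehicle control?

What will the students actually measure? They will measure released nitrophenol. Adding NaOH makes its colour comparable between tubes, and the blanks remove spontaneous hydrolysis. Longer incubation makes up for lower activity at pH 8. None of that shows that cAMP acts the same way in the new buffer.

So why would cAMP speed up this enzyme? Class C phosphatases work in two steps. The substrate first phosphorylates an aspartate, releasing nitrophenol. Water then removes that phosphate. These enzymes also have a pocket that binds the base of a nucleotide. I know of no dedicated cAMP regulatory site. My best guess is that cAMP occupies the substrate pocket after nitrophenol leaves and helps the second step. That raises the rate only while the second step is the slow one.

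Would it still be the slow one at pH 8? I doubt it. The first step uses a protonated aspartate to help the leaving group, and that form becomes scarcer as pH rises. Tris can also accept phosphate from some phosphatases, which could speed up the second step. Both changes would leave less phosphorylated enzyme for cAMP to help.

What would cAMP do then? It could still bind the free enzyme, in the pocket that the substrate needs. It would then compete with the substrate. The same compound could therefore activate in acetate and inhibit in Tris. How strongly depends on its affinity and the substrate concentration, so I can't give a percentage.

She should expect the activation to disappear, with the cAMP rate most likely below the vehicle control. I am fairly confident that she cannot rely on stimulation, and less sure that inhibition will be large enough to see. This is an inference from mechanism. Before writing the model answers, she should run cAMP and vehicle once in both buffers and use the Tris result.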